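Dear student,

A nuclease fused to a DNA-binding protein is meant to mark where that protein sits by cutting nearby. Shorten the linker between them, though, and the cuts may disappear, probably for lack of reach. Someone who trusts the empty map will decide that the protein doesn't bind.

Foamy virus reporters are meant to count infected cells, but many light up only when the viral activator Tas is at work. Most infected cells can lack that activity, so the count falls well short.

In both methods, the event must clear a second hurdle before anyone sees it. Keep that in mind as we choose your assay.

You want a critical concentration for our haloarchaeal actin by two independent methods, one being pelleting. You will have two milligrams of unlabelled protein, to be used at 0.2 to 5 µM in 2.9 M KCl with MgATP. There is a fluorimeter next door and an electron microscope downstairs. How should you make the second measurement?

Salt crystals would spoil negative staining, which leaves right-angle scattering. Its hurdle, like reach or Tas activity, is separate from the event: filaments must be bulky enough to register. You could miss them and wrongly dismiss your pellets as artefacts.

The parallels can't supply the remedy, which comes from one haloarchaeal actin. It can pellet with ATP yet give no scattering signal until crowded, probably because crowding bundles short or unstable filaments. Test 5 µM protein with and without 17.6% PEG 8000, using 3 mM MgATP, ADP controls and protein-free blanks. Once only ATP gives a signal, hold the full series at 37 °C for three hours and read at 315 nm. Fit the blank-corrected breakpoint, which should lie close to your PEG-free pelleting estimate.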